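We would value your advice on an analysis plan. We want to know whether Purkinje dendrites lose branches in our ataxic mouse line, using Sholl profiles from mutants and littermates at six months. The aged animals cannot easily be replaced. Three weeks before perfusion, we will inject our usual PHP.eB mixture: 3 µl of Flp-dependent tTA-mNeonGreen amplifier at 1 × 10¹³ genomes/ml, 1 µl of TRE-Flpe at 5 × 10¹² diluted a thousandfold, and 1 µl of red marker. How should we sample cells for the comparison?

The thousandfold driver dilution stands out, because with your titres it gives a driver:amplifier ratio of 1:6,000. That suits hippocampus, whereas Purkinje cells need around 1:30, or 200 times more driver. They are much less likely to start the feedback loop from leaky Flpe, so you could spend the whole cohort and have almost nothing to sample.

Settle this in spare adults first. Dilute the driver fivefold, which gives (5 × 10¹² × 1 ÷ 5) ÷ (1 × 10¹³ × 3), or 1:30. Since that figure is only lightly tested, also use 1.7-fold and 17-fold dilutions for about 1:10 and 1:100, each in replicate. Retain the 3 µl of amplifier and 1 µl of marker throughout. Watering down a crowded mixture can extinguish labelling, as activation is nonlinear in viral copies.

Inject 250 nl and score green cells among red Purkinje cells at three weeks. Choose the mixture yielding separate arbors beside the injection centre, and confirm it in mutants. Then trace intact cells from that zone, blind to genotype, and compare the groups with the mouse as your experimental unit.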